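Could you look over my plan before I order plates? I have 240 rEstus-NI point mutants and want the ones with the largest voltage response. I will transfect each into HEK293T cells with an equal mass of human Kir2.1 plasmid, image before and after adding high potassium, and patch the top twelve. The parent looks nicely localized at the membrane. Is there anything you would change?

Change the channel first. Kir2.1 roughly halves this sensor's response and shifts its midpoint positive, even under clamp. Suppression needs no conduction and differs between mutants, so your twelve winners might simply tolerate Kir2.1 best, even after normalization to the parent.

Try Kir2.2, adjusting its DNA against measured resting potential. Clamp the parent and several mutants from −120 to +80 mV with and without it. Using fluorescence normalized to −120 mV, calculate loss = 1 − (response with channel)/(response alone). Start screening once losses and midpoint shifts are small and rankings agree.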